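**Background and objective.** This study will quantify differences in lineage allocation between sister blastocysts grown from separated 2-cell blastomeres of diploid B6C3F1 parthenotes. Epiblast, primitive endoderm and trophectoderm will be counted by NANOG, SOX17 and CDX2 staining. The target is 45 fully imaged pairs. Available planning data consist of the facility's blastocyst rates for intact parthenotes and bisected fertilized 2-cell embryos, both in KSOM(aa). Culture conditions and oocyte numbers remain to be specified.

Use SAGE 1-Step as the starting medium, and fix oocyte numbers only after comparing media on split parthenotes. Facility rates will be excluded from the calculation, because KSOM(aa) can support both recorded groups while largely failing split parthenotes. That finding is from a single laboratory and needs local checking.

**Pilot.** Shared activation batches will supply 25 pairs each to SAGE 1-Step and a second single-step human IVF medium, CSC, alongside intact controls. Blastomeres will be separated within five hours of cleavage and cultured individually in 75 µL in round-bottomed 96-well plates, without oil or medium changes, for 72 hours at 37°C under 6% CO₂ in air. Pairs yielding two, one or no blastocysts will be reported by medium.

**Sample size.** We will collect 45/(a × s × q × r) oocytes, where a is diploid 2-cell yield, s is pair survival, q is the lower confidence bound for the two-blastocyst fraction in the chosen medium, and r is imaging recovery.

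**Analysis.** Higher-to-lower sister ratios for each lineage will be compared with binomial partitioning, with zeros reported separately.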